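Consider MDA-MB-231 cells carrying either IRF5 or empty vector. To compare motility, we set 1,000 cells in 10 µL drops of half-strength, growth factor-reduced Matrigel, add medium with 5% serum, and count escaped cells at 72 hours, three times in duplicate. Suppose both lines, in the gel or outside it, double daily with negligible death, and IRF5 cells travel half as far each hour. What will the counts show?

Each drop starts with 1,000 cells, and three doublings bring the total to about 8,000 in both lines. A cell contributes to the final count either by crossing the gel boundary or by descending from one that did.

A lower count could in principle reflect slower division or poorer survival with IRF5. A twofold deficit would require the loss of one full doubling over the three days. Here both lines double daily with negligible death, so that explanation is excluded. Division outside the drop does make the count larger than the number of crossings, but because growth is the same in both locations, it multiplies each line's escaped fraction by the same factor of eight.

The contrast could also shrink if both lines had time to empty the drop. A 10 µL dome has a radius of roughly 2 mm, whereas cells moving through gel at a rough 5 to 10 µm per hour cover only about 0.4 to 0.7 mm of winding path in 72 hours. Escape therefore draws mainly on the outer rim, and most cells stay behind. Some escapees may wander back or detach, but nothing suggests that this would favour either line enough to matter.

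The remaining question is how speed translates into escape. The depth of the contributing rim scales roughly with speed if cells travel straight or turn at similar time intervals. If they instead turn after similar distances, it scales nearer the square root of speed, giving a ratio of about 0.7. The exact ratio therefore depends on their paths, but the direction does not.

The IRF5 drops should show clearly fewer escaped cells, roughly half the empty-vector count or somewhat more. Under these assumptions, that difference is a real consequence of reduced motility.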